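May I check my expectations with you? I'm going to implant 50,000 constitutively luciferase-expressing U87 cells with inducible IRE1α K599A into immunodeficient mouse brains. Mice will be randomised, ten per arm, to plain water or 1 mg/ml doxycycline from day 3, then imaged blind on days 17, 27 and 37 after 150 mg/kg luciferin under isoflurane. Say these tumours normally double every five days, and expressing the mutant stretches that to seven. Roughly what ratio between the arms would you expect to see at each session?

If light output tracks cell number and the arms are equal at induction on day 3, your sessions fall after 14, 24 and 34 days of different growth. Controls will have doubled 2.8, 4.8 and 6.8 times, and induced tumours 2.0, 3.4 and 4.9 times. The gaps are about 0.8, 1.4 and 1.9 doublings, giving induced-to-control ratios of 0.57, 0.39 and 0.26. A day or two of induction lag would raise those only slightly.

What gives me pause is that only one arm drinks doxycycline, which can inhibit mitochondrial translation and slow cell growth in its own right. Could it be adding much here? Clear growth inhibition in culture generally takes several to tens of micrograms per millilitre. Your drinking-water dose should give very roughly one microgram per millilitre in plasma, with much of that protein-bound and less reaching the brain. That is enough for a sensitive Tet switch, but low for slowing a tumour.

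To imitate your whole effect, the drug would have to cut the growth rate by nearly 30%, which seems unlikely at that exposure. Suppose it took off a further 5%. The last ratio would move from 0.26 to about 0.22, a shift you would struggle to see with ten mice per arm, given that intracranial signals often vary severalfold between animals. It would also push towards a wider gap, so the pattern would be the same.

I would therefore stay with the growth arithmetic. Expect the doxycycline arm to give roughly 0.6 of the control signal on day 17, 0.4 on day 27 and 0.25 on day 37, meaning controls are about 1.7, 2.6 and 3.8 times brighter. Compare geometric means, and expect the first difference to be hard to resolve and the last to be the clearest.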